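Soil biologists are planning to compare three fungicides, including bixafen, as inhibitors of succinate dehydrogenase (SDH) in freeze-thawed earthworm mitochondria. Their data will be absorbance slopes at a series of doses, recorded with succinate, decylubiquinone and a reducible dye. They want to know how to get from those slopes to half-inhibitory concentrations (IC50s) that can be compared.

The natural first move is to divide each slope by the solvent-only slope and fit a curve. To see what that assumes, write the slope at inhibitor concentration I and added quinone concentration Q as

s(I,Q) = b(Q) + a(Q) × f(I,Q),

where b is background, a is uninhibited activity and f is the fraction remaining. Blocking SDH with malonate gives b, so

f(I,Q) = [s(I,Q) − b(Q)] / [s(0,Q) − b(Q)].

Division removes quinone's effect on a but leaves any effect on f. For bixafen in freeze-thawed HEK293 cells and honeybee mitochondria, f does depend on added decylubiquinone. Competition for the quinone site is the probable, unproven reason. Should earthworms share that dependence, the dose giving f = 0.5 would vary with the recipe. We therefore need f at two values of Q, including zero.

1. Use succinate:cytochrome c reductase, which runs on native quinone. Try 25 mM phosphate at pH 7.6, 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone. Start with 40 µM oxidized cytochrome c and read at 550 nm. Put 15 mM malonate in the blanks.

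2. Match uninhibited SDH activity between samples, with DMSO constant and under 25 µl/ml. Locate each IC50 by dosing as high as 500 µM if the compound stays dissolved.

3. Near that dose, determine f in replicate with no added decylubiquinone and with 80 µM.

4. Because f now includes complex III, repeat the titration using 20 mM glycerol-3-phosphate instead of succinate and antimycin instead of malonate. If nothing is inhibited, assign the effect to SDH.

5. Otherwise, measure complex III directly with a fixed, stated amount of decylubiquinol. Call SDH the main target if both control IC50s lie far above the succinate value. If either lies near it, acknowledge a possible complex III contribution.

Where step 3 gives equal fractions, accept added quinone in this assay. Where they differ, compare the fungicides at Q = 0 or report each IC50 with its Q.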